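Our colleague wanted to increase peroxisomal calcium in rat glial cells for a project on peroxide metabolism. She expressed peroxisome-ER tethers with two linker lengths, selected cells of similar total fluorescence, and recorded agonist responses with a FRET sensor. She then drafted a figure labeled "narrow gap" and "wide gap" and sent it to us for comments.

Uptake in tether-expressing cells reflects native contacts, tether delivery and peroxisome location as well as spacing. Linkers can alter both delivery and location, so total fluorescence cannot justify her labels. She should repeat both constructs and a non-bridging control with and without ACBD5 knockdown, since this native tether can mask unequal rescue. She should then test the construct-by-knockdown interaction at similar peroxisomal tether signal and distance from the nucleus. Evidence is thin and comes from HeLa cells, so she should pilot this first. For now, the labels should name constructs.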